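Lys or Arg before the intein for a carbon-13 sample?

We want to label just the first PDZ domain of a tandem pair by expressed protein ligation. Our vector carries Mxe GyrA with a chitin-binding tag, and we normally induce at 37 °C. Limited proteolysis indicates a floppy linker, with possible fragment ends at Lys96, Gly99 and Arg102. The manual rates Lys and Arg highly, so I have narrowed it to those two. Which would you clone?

Best answer: Clone Gly99 first, with another site as insurance. At 37 °C, Lys and Arg junctions can hydrolyze before you harvest, costing as much as half your labeled domain. Gly usually keeps that waste below a tenth or so. Despite the manual's rating, it can give good recovery with 200 mM MESNA, pH 7.4, over at least 12 hours at room temperature. People's results do vary, so before buying carbon-13, induce a plain culture at 25 °C, compare fusion and free intein on a thiol-free gel, and confirm release and ligation.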